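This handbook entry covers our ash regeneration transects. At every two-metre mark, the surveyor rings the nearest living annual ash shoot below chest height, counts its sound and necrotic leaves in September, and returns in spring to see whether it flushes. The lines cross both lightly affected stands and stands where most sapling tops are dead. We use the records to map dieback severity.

1. Note where each shoot arises, because the nearest live growth in devastated stands is often a collar sprout.
2. Flag shoots carrying 21 or more leaves. These can stay largely healthy into spring on severely diseased plants.
3. Map necrosis and mortality from ordinary shoots, listing flagged ones separately. A combined map could show the worst stands as mildly affected.
4. Where only sprouts remain, show crown dieback instead, so the damage stays visible.
5. Chart both scores against leaf number within stands, because this rule and its threshold rest on few observations.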